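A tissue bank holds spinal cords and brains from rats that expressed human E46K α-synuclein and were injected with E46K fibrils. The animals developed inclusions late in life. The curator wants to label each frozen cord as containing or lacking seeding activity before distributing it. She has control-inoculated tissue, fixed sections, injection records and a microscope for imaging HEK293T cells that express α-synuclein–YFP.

Most people would first try an E46K reporter, because it matches both the fibrils and the host.

**Question 1. Why could that choice mislabel the cords?**

A matching reporter can stay at background even when tissue is full of aggregates. Matching helps the protein adopt the seed's fold, but does not ensure that it does so quickly. HEK293T cells divide about once a day, so aggregates that accumulate over months in neurons may be diluted away. Late disease hints at slow seeds, although a low dose also delays onset.

**Question 2. Which reporter should she try, and how should she select it?**

Her leading candidate is full-length α-synuclein–YFP with both E46K, for compatibility, and A53T, for faster aggregation. This is the choice for comparable mouse brain, but the evidence is slim and the mechanism unproven, so rat cord needs its own pilot.

She should run the double mutant beside E46K, A53T and wild-type reporters, using cord independently shown to contain aggregates. Recombinant fibrils are insufficient, because their reporter preferences can change in an animal. After about four days, she should divide total aggregate fluorescence by cell count. Baselines vary severalfold, so each line must be compared with its own response to control-inoculated cord. She should keep the line that separates positives from controls best.

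**Question 3. What must she check before writing each label?**

For a negative, she should stain for phosphorylated α-synuclein and blot for insoluble total α-synuclein. Finding aggregates would suggest that the reporter is unsuitable.

For a positive, she should multiply the injected mass by the fraction of the tissue loaded per well, then divide by well volume. This worst-case concentration of leftover inoculum should be far below the detection limit from a fibril titration. A sample that passes can be truly positive even if the rat had no symptoms or phosphorylated inclusions.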